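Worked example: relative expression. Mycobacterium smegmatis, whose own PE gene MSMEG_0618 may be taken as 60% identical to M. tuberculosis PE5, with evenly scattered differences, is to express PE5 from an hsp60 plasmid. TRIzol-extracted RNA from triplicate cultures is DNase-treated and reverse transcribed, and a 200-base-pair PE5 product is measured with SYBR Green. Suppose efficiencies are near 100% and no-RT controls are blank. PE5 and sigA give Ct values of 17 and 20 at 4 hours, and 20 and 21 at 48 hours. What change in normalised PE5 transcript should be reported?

The obvious reading is a fourfold fall. At 4 hours, ΔCt, calculated as PE5 minus sigA, is 17 − 20 = −3. At 48 hours it is 20 − 21 = −1. The ΔΔCt is therefore +2, and with the product doubling each cycle, relative expression is 2⁻² = 0.25. PE5 alone shifts by three cycles, or eightfold, but normalisation removes the twofold shift seen in sigA.

That reading could be undone if the primers also copied the host's MSMEG_0618 transcript, because SYBR Green reports any double-stranded product. For this to happen, both primers would have to anneal to the host sequence and extend efficiently. At 60% identity with evenly scattered differences, a typical 20-base primer would face roughly eight mismatches, usually including some near its 3′ end, with no long conserved stretch to hold it in place. That is far too many for useful priming at normal annealing temperatures. Any rare mispriming would also be competing with a perfectly matched, abundant target, which is expressed from a strong promoter and reaches threshold by cycle 17 to 20. The host gene will not shift these values appreciably, and the blank no-RT controls exclude a meaningful contribution from plasmid DNA.

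The calculation holds. Report that PE5 transcript, normalised to sigA, is at 0.25 of its 4-hour level by 48 hours, a fourfold or 75% decrease.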